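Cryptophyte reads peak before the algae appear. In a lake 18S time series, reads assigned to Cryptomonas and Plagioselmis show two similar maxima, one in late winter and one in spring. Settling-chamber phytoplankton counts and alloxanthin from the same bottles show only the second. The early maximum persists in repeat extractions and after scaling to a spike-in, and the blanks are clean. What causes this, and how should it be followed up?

The likeliest cause is a winter population of colourless, heterotrophic cryptophytes. They lack alloxanthin and are easily missed in settling chambers. Some Cryptomonas are colourless, and other heterotrophs appear to fall under familiar algal names, so removing known ones such as CRY1 and Goniomonas may not leave only algae.

Confirm by CARD-FISH with general cryptophyte and CRY1 probes, scoring each cell for plastid fluorescence against a pigmented control. Colourless cells should dominate the early peak. If you have no suitable archive, sample fortnightly next winter and spring, fixing with Lugol's, formaldehyde and thiosulfate.

Also compare the ASVs between peaks and place them in a reference tree. Distinct winter ASVs grouping with heterotrophs would support this explanation, but identical ASVs wouldn't exclude it, since 18S may not separate colourless from pigmented relatives.

If colourless cells are scarce, suspect resting stages or DNA in grazers or detritus, and try size-fractionated sequencing. Plastid-retaining ciliates fit less well because they should contain alloxanthin. Meanwhile, avoid calling the early peak an algal bloom. Build the algal curve from counts of plastid-bearing cells, and label the reads as pigmented and colourless cryptophytes combined.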